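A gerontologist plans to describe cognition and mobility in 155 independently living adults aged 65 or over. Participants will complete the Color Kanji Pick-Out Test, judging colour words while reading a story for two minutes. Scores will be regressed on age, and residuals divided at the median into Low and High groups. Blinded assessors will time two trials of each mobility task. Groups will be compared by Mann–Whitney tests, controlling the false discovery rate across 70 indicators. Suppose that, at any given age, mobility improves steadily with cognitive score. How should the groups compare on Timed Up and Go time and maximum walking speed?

Let's start with what splitting residuals relies on. It suits a graded score that changes roughly linearly with age and has room to vary at every age. A high residual then means that someone performs better than expected for their age, and our two groups should have similar age distributions.

Would this test break that? If many people hit a ceiling, the oldest perfect scorers would get the largest residuals. Our High group could then be older, and its age could offset its mobility advantage. But we have a demanding, two-minute divided-attention task in people over 65, which should spread performance out. We would need a large pile-up of scores or a strongly curved age trend to create enough imbalance to reverse the comparison, and nothing here suggests either. Plotting scores against age and comparing the groups' ages would reveal it.

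Next, we have removed age from cognition but left it in mobility. Each group will contain brisk 66-year-olds and slower 85-year-olds, and the median split discards some information too. That widens the overlap without changing the direction. With about 77 people per group, we have roughly 80% power for a difference of just under half a standard deviation before correction. Controlling the false discovery rate across 70 indicators raises that bar, so a modest true difference could miss significance.

We should therefore expect the High group to have shorter Timed Up and Go times and faster maximum walking speeds than the Low group. Whether each difference survives correction depends on the strength of the relationship, which we haven't been given. The finding would describe an association between cognition for one's age and mobility, without showing that either causes the other.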